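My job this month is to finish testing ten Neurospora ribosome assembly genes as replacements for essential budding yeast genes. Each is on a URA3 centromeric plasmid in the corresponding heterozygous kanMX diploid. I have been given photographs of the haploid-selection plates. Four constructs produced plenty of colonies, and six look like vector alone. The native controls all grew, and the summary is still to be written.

Those controls only tell me strong rescue is detectable. Such plates may overlook about one working gene in three, including partial replacements and sometimes yeast's own copy. All six therefore need tetrad dissection before I judge them. I will start with twenty tetrads each, plus both controls, and grow them nonselectively for a week. Recurring Ura-positive, G418-resistant, 5-FOA-sensitive spores mean rescue, however tiny, and I need not see four survivors. With sparse evidence and conflicting experience between labs, I should record both assays separately and learn our own miss rate.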